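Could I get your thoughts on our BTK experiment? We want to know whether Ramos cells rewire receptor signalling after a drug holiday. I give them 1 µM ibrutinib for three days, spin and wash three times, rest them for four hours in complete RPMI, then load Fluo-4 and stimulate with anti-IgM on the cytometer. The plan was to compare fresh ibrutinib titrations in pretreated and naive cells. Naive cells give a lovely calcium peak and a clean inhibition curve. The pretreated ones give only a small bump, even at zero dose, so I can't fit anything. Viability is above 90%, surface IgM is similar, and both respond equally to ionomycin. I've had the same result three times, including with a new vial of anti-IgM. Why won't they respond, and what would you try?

Their BTK is almost certainly still inhibited. Ibrutinib binds covalently to Cys481, so washing removes only free drug. Recovery requires new BTK synthesis, and four hours is too short. Your zero-dose sample is effectively still treated, which fits the normal surface IgM and ionomycin response.

I'd run one recovery experiment:

- Wash as before, change the medium again after a few hours, and test anti-IgM responses at 4, 24, 48 and 72 hours alongside density-matched DMSO controls.
- Include cells given 1 µM ibrutinib for just one hour, then washed identically. If they are equally flat, you don't need rewiring to explain the result.
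- Blot for anti-IgM-induced BTK pY223 and total BTK, or measure free BTK with an occupancy probe if you have one. Avoid relying on pY551, which upstream kinases can phosphorylate on drug-bound BTK.

Run your titration once BTK activity has recovered, normalising each curve to its own zero dose and reporting raw amplitudes too. If calcium stays low despite recovered BTK, rewiring becomes plausible, and I'd look at SYK and PLCγ2 phosphorylation next.

Consider dropping pretreatment to 10 to 100 nM, which usually occupies most BTK with less inhibition of SRC-family kinases. If the four-hour holiday is essential, use a noncovalent inhibitor such as pirtobrutinib, confirming washout with the same short-pulse control.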